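An immunologist would naturally assume that longer oxygen deprivation means stronger suppression. Yet natural killer cells in mixed blood cultures, which make less interferon than controls after three days of low oxygen, make more after seven, probably because the controls divide and lose output.

A vaccine researcher might likewise trust negative virus tests months after exposing vaccinated monkeys. But immune memory suggests that some animals were probably infected and then suppressed the virus. Both observers arrive after the evidence has faded.

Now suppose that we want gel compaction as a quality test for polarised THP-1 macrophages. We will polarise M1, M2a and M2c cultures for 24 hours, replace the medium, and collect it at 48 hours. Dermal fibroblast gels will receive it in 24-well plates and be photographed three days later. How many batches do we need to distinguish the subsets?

Before counting batches, ask which hours the sample represents. We trigger a response and keep only its second day, so anything brief escapes us. M1 cells release TNF-α, IL-1β and IL-18 early, and the medium change discards that burst. Well-polarised batches could look alike however many we ran.

Unlike the immunologist, we cannot simply harvest sooner, because the polarising LPS and IFN-γ alter compaction themselves. So measure the secreted factors in 0–24 hour medium from at least three independent batches. Rebuild each subset's mixture from recombinant proteins, omitting the agents, and check that adding them back reproduces the early medium's effect. Then test agent-free mixtures matched to each batch separately, and calculate how many batches you need from the subset differences and batch-to-batch variability in compaction.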